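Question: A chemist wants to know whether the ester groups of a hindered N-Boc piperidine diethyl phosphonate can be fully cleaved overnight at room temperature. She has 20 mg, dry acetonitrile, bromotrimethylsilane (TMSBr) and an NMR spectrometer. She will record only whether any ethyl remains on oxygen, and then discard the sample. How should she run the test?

Model answer: The treatment exposes a nucleophile while releasing an electrophile, and such unplanned pairings turn intended products into related ones. Peptide tagging suffers similarly when reagent impurities modify side chains and deplete the species being counted. Here, ethyl bromide from the esters may well ethylate the amine once Boc is lost, even without base.

That matters when the identity, purity or yield of the amine is at stake. This chemist asks only about ethyl on oxygen, and an ethyl group that has reached nitrogen has necessarily left its ester. Its methylene also appears near 3.2 ppm, clear of the ester region.

She should therefore use TMSBr alone, about eight equivalents in dry acetonitrile overnight. After evaporating, hydrolysing in aqueous methanol and drying, she should look for remaining O-ethyl signals around 3.9–4.1 ppm.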